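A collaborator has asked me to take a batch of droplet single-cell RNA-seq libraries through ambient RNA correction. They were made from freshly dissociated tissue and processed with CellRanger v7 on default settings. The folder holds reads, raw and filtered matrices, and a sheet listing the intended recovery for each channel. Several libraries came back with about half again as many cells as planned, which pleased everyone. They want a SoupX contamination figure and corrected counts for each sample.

Before I celebrate the yield, I need to know what those extra barcodes are. SoupX takes clusters that should lack a marker and calculates roughly this:

contamination = observed marker counts / (cluster's total UMIs × markers' share of ambient RNA)

A cluster of empty droplets scores near one. That is probably why accepting generous calls can multiply the estimate and lead to real expression being subtracted.

My first check is whether the high-yield libraries have a second, low peak in log UMIs. Those that do get rerun with `--force-cells` at 1.2 times intended recovery. Setting `--expect-cells` would not impose a cap. The low peak should get smaller without disappearing, and if it disappears I will loosen the cap. I will then place a threshold in each library's valley and drop what lies beneath, unless provisional clustering reveals markers of its own.

After reclustering, I can estimate contamination using the untouched raw matrix. The margin is a rule of thumb with little evidence behind it, so I will try a few caps and confirm that the estimate holds steady.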